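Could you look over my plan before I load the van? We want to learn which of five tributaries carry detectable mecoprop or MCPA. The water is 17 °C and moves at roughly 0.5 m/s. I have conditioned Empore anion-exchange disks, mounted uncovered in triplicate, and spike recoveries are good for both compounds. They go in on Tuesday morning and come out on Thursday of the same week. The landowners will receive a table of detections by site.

Most people would simply put the disks out uncovered, and that is the right choice here. Direct contact with the water gives faster uptake, which helps you detect small amounts.

Trouble arises when bare disks stay in a strong current for about a week or longer. They can then lose structural integrity and become difficult to process, which is why longer exposures call for a protective membrane. That lifetime is only approximate, but Tuesday to Thursday is two days, comfortably inside the one to four days suited to bare-disk screening. A membrane would just reduce your catch.

Go ahead as planned. Keep the conditioned disks wet until immersion, take a field blank along, and note each disk's appearance on collection. Dry and elute them exactly as you did for the recovery checks, then compare the triplicates with the blank and your detection limit.

Report each herbicide as detected or not detected at each site, with the exposure dates. You do not need a sampling rate for that table.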